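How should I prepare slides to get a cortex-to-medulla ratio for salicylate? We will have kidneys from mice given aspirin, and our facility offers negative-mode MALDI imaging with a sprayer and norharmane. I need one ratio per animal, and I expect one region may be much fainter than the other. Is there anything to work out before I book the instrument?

Each pixel's value comes from salicylate that the spray draws out of the tissue and the laser then ionizes from the matrix layer. The recipe therefore affects how much you detect, and if your fainter region sits near background, your ratio will be unreliable.

Start with 5 mM peracetic acid in the norharmane. For salicylate spotted on mouse kidney, expect around one and a half to three times the intensity of plain matrix. Kidneys from aspirin-dosed mice give more signal too. However, 1 mM has little effect, and 10 mM drops kidney signal to half the plain level or lower. A conventional 1, 10, 100 mM series jumps straight over the useful range.

Here is how to set it up.

1. Dissolve norharmane to 10 mg/mL in 70% acetonitrile containing 0.1% trifluoroacetic acid. Prepare one fresh portion with 5 mM peracetic acid and another without.
2. Place identical drops of 1 mM salicylate on neighboring sections from an undosed kidney and let them dry. Include both cortex and medulla, since your ratio depends on the response in each.
3. Apply 20 passes at 70 °C, using a flow of 0.1 mL/min, a speed of 1000 mm/min and 2 mm track spacing. Aim for three separate sprays per solution.
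4. Look at the coating to make sure it suits your pixel size, then compare unnormalized m/z 137.02 intensities region by region.
5. If the improvement is no larger than the spread among sprays, verify your stock's strength and then test 2, 3.5 and 7 mM. The limits of the useful range have not been pinned down. Drop the additive if none of these outperforms the control.

Once 5 mM clearly comes out ahead, fix it as your recipe, measure it accurately for every batch, and coat all the study kidneys that way.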